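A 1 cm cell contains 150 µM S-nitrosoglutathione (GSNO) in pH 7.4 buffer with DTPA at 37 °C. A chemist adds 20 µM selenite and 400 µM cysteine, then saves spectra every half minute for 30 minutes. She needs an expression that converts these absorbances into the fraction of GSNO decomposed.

Let f be that fraction and A = A334 − A500. Then

A(t) = A_start·(1 − f) + P(t),

where P is the secondary-product absorbance that survives the subtraction. Rearranging gives

1 − A(t)/A_start = f − P(t)/A_start.

Apparent decomposition therefore falls short by P/A_start. Here f can approach one within about five minutes, while P keeps growing to a plateau, making a completed reaction look perhaps half finished.

Since P is nonnegative, the tightest lower bound comes from the trace's minimum:

f ≥ 1 − A_min/A_start.

Report this value with its time, and check that spectrum for disappearance of the 334 nm band.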